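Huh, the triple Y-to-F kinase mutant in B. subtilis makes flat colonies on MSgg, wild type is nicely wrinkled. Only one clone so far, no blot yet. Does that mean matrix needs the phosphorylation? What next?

It might, but one clone can't tell you yet. The flat colony could also come from a secondary mutation, an unstable protein, or a construct that disrupts neighboring genes. Strain background matters too, since DNA from domesticated 168 can bring in alleles that weaken wrinkling.

First, sequence the locus and test two or three more independent clones beside the parent and a kinase deletion, ideally with a wild-type allele built the same way. Spot 2 to 3 µL of matched cultures on the same batch of evenly dried MSgg and compare after three days at 30 °C. Include an eps mutant if you have one, and check growth in liquid. If only your original clone is flat, it probably picked up something else.

If they are all flat, blot for the kinase and phosphotyrosine, and restore the wild-type allele. Normal protein levels, lost phosphorylation and rescued wrinkling would make a good case that those tyrosines matter. If protein is low, try single substitutions to find stable variants.

That still wouldn't show that matrix needs their phosphorylation. In some of these kinases, tail tyrosine hydroxyls help hold the oligomer together, so Phe can break that contact just as phosphorylation does. To check yours, compare a kinase-dead mutant (Walker A Lys to Ala, tail intact), a phosphatase deletion and the double. More matrix without kinase activity and less without the phosphatase would suggest phosphorylation inhibits production, though these strains also affect the kinase's other targets.

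Wrinkling is an indirect readout and can hide increases, so follow up with pellicles and an exopolysaccharide measurement before claiming a matrix defect.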